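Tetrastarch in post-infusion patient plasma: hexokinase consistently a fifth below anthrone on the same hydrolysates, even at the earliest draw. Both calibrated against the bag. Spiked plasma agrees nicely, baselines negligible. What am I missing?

Most likely, the circulating starch is already more substituted than the bag's, probably because lightly substituted material is cleaved and cleared first. Most of that shift can happen during infusion, so a steady gap from the earliest draw fits. Hexokinase sees only unsubstituted glucose, while anthrone also detects hydroxyethylglucose. Spikes agree because they haven't undergone that selection.

1. Timing in patients is uncertain, so sample from five minutes into the next infusion and plot the hexokinase/anthrone ratio. Expect a decline during infusion, then little change.

2. If the gap is already full-sized at five minutes, check that the calibration bag matches the infused product and lot, and that nobody received another starch.

3. To settle it, have molar substitution measured by GC or NMR on the bag and starch isolated from pooled plasma.

Meanwhile, report anthrone for mass concentration throughout, including the peak. Don't use the earliest draw to rescale one assay to the other.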